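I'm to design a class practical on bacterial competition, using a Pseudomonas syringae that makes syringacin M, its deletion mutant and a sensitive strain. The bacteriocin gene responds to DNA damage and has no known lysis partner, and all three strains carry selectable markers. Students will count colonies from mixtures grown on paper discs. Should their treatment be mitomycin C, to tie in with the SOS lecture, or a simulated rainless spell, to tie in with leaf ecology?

The first option turns up production, but the students will score something that happens in another cell. Whenever a molecule works away from where it starts, plenty can be present and none in the right place, so it looks inert. Calcium dyes in cultured locust neurons show the pattern: several get in, but are expelled or shut into compartments, and the cells seem unresponsive.

My molecule has to leave the producer, and I know of no exit for it. Mitomycin C raises its transcription strongly without giving suppression, and UV gives none either, probably because the protein stays inside. The class would decide that the bacteriocin does nothing.

So I'll take the rainless spell. I couldn't have deduced this, but drying frees syringacin M, probably from dying cells, and suppression appears as the survivors regrow. Students will mix the sensitive strain 1:1 with producer or mutant at OD600 0.01, and grow 5 µL spots for 16 hours at 28°C on King's B with a 1 mM CaCl₂ overlay. They'll dry half the discs for 4 hours over saturated MgCl₂, move all of them unrinsed to fresh plates, and compare producer with mutant mixtures 48 hours after spotting.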